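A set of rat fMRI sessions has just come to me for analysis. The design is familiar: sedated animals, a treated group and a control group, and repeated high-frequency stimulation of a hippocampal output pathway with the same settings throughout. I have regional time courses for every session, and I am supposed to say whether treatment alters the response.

High-frequency hippocampal stimulation catches my eye, because identical settings apparently provoke afterdischarges in only about half of rats. Those rats respond differently even to late trains, so group averages could mislead me however many early trains I drop. I'll hide the treatment codes and mark whether each first hippocampal response falls promptly or stays elevated. If both patterns occur, I'll compare treatments within each, averaging every animal's late plateau. I'll report class counts and pooled results too, in case treatment changes the odds. The marker is indirect, so I'll check any electrical recordings.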